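Fluorescent sperm seem to prove that a marmoset carries a fluorescent transgene, yet his sperm DNA may test negative. Littermates swap blood stem cells before birth, and immune cells from a transgenic sibling possibly deposit the protein on his sperm.

Red muscle fibres can be equally deceptive in larval zebrafish. After red precursor cells are killed, wounded fibres may briefly turn red, as though surviving precursors had fused with them. They have probably absorbed protein spilled by the dying cells. In both animals, a real signal is credited to the wrong delivery route.

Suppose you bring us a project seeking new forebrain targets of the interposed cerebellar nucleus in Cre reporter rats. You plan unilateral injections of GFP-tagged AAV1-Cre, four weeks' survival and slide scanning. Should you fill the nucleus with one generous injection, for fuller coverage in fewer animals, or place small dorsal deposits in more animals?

Either design assigns all distant label to the place where the pipette stood. When the marking agent can reach other cells, their contribution is silently added. Like the sperm and the fibres, a forebrain neuron glows without revealing who supplied it, so the map will err towards extra connections. Unlike the borrowed protein in fish, however, a switched-on reporter won't fade with waiting.

In mice, AAV1-Cre can directly infect parabrachial neurons even when the cerebellar spot looks contained, probably travelling along the superior cerebellar peduncle. Their targets, including reuniens and amygdala, then pass as cerebellar, apparently more so with larger volumes. We suspect the same in rats and recommend the small dorsal deposits, although they can miss real targets and no volume is proven safe.

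Scan the entire ipsilateral parabrachial nucleus, injection core and ventrolateral thalamus at identical settings. Core-like nuclear GFP suggests direct infection, while weak, thalamus-like GFP suggests transfer across a synapse. Exclude substantially infected rats, and confirm new targets by retrograde tracing.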